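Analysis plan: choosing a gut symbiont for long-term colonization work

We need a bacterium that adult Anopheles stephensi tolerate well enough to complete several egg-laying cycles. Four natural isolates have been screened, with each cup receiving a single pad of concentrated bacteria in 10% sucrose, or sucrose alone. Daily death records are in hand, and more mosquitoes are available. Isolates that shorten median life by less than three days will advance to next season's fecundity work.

Most analysts would subtract each isolate's median from the control median and apply the cutoff. That could discard a suitable symbiont, because only the controls had a clean drink. Lacking water can cost a few days with a harmful strain but well over a week with a mild one, so no single correction will repair these records. Selection will rest on a new run that includes water.

1. We will fit all treatments, including the control, with one cotton feeder for the sugar mixture and another for sterile water, spaced to prevent wicking.
2. Water will remain available throughout and be changed daily. Sugar feeders will share one renewal schedule, and exposed cups will receive no clean sugar.
3. The same cohort will supply matching cups without water for every treatment. If numbers allow only one condition, we will keep the watered cups.
4. At 24 to 48 hours, we will plate about six guts per group from spare cups on selective agar, in both conditions. We will require at least four positives in exposed groups and none in controls. Later counts will check for clearance.
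5. Each treatment's water effect will be its median survival with water minus its median without. A survival model accounting for cup and cohort will test the isolate-by-water interaction.

We will present the conditions separately and apply the three-day cutoff to watered groups with confirmed infection, relative to watered controls. Excess deaths there are unlikely to come from thirst alone. Improved survival at similar gut loads will suggest water stress. Improvement with lower loads may reflect reduced intake or clearance, and will not establish tolerance.

Evidence for the size of this effect is narrow and comes from another mosquito species, so our matched cups will determine how much it matters here.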